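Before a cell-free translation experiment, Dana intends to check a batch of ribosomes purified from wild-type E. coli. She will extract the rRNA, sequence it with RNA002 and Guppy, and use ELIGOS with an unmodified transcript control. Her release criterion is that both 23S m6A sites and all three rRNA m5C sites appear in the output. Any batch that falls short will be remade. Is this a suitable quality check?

A quick verdict could send good ribosomes to the bin. Of Dana's five sites, this procedure calls only A2030 in at least one wild-type strain, although the other four are methylated too. Remaking the batch would not cure that. Since labs do not all see the same thing, she needs to learn what her setup detects in RNA taken directly from the source strain.

She should process replicates of that RNA identically, thin each to the batch's depth at each site, and compare them individually with the unmodified control. A site belongs in the ELIGOS criterion only if it has at least 20 reads, is called in all replicates, and is not explained by another modification within 10 nucleotides. Its absence from the batch would then justify an independent test.

For A1618, she can run SELECT qPCR on 100 ng of RNA, normalised to a nearby unmodified A. A delay of at least one cycle relative to unmodified RNA indicates methylation, though the margin here is slim.

Dana should drop the five-site rule and discard the batch only for a confirmed loss.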